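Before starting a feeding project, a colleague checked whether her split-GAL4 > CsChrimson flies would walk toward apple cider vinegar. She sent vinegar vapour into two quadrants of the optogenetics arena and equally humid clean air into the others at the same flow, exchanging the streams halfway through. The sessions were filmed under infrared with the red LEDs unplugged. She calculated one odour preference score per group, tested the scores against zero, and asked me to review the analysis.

With this genotype and rig, I first checked whether red light distinguished the two choices. When it does, and the aim is to learn what activating the neurons contributes, zero is an unsafe reference. Empty split-GAL4 flies carrying the effector can approach the light themselves, so their score has to be measured and subtracted.

Her LEDs were unplugged. No quadrant offered red light to approach, and she is making no claim about activation. She only asks whether these flies choose vinegar over air. Flow and humidity were matched, and exchanging the streams cancels a fixed liking for one part of the arena, so indifferent flies should average zero.

Her analysis is therefore appropriate. The score is (flies in vinegar − flies in air) / total, averaged over both arrangements for each group. The test statistic is t = mean / (s/√n), with n − 1 degrees of freedom, where s is the standard deviation across n independent groups. I told her to report the mean and confidence interval, and to read an interval wholly above zero as attraction to vinegar.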